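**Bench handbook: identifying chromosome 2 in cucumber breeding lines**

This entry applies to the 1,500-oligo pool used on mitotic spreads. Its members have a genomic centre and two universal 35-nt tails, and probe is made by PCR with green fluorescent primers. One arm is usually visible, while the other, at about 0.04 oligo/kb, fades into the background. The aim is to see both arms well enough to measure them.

1. Design four secondary oligos. Remove from each tail the 2 nt bordering the genomic centre, which leaves room for dye, and take both 33-mers plus both reverse complements. All four matter because both PCR strands bind the chromosome, each with its own two tails.
2. Have both ends labelled with the primer dye, and prepare a 10 µM premix. Do not omit the complements for fear of annealing. The gain survives it, and omitting them lowers the theoretical maximum from five dyes per strand to three.
3. Amplify with labelled 20-nt tail primers and column-purify. Making single strands adds work without a clear benefit.
4. Bring about 1 µL each of probe and premix to 18–20 µL in formamide, SSC and dextran sulfate mix. Denature them together to free all binding sites.
5. Hybridize on a denatured slide overnight at 37°C, then wash normally. The secondaries bind during this same incubation.
6. Photograph the weak arm with zero, two and four secondaries at one exposure, because the advantage has had limited testing. Expect increasing brightness, and titrate against background. Repeats lacking oligos will stay dark.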